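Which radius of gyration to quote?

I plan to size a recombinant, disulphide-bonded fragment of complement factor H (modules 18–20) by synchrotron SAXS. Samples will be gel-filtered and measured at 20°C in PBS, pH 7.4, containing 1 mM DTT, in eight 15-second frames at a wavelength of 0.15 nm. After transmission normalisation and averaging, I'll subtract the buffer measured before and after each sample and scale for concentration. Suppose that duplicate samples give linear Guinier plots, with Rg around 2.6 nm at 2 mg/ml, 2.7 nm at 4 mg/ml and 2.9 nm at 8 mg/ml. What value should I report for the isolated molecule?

Let's plot Rg against concentration. We gain 0.1 nm between 2 and 4 mg/ml and 0.2 nm between 4 and 8, giving a straight line with a slope of 0.05 nm per mg/ml. That suggests weak attraction or reversible self-association, which linear Guinier plots do not exclude. Scaling for concentration does not remove this effect, so we need the intercept.

Could two minutes in the beam be aggregating the protein? Radicals can do that, and a bias of 0.1 nm or so would matter. However, DTT scavenges some of them, and substantial aggregation would usually bend the lowest-angle data upwards. We can also compare the eight frames before averaging and discard any that show rising Rg or forward intensity. Nothing given suggests appreciable damage.

We should also consider whether DTT opens the disulphides holding these modules together. Those bonds are largely protected within folded domains, and 1 mM DTT at pH 7.4 and 20°C is a mild treatment. Extensive unfolding is unlikely over a normal measurement session, although we should add the DTT shortly beforehand. Reduction alone would also not readily explain an Rg that rises with protein concentration.

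We should report an Rg of about 2.5 nm, extrapolated to infinite dilution, with uncertainty propagated from the Guinier fits and the three measured values alongside it. The 2.6 nm value is our closest direct measurement, but it still includes a small contribution from interactions between molecules.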